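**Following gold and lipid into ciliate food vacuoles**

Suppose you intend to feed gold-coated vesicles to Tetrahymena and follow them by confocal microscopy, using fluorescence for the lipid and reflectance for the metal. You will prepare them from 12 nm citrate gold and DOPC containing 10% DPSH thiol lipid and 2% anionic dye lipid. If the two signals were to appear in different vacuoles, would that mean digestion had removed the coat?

Suspect the preparation first. Vesicles of this composition are negative and repel citrate gold, so thiols alone give no coat to remove. Turn them positive before adding gold, either with 25% DOTAP by mass or by acidifying and later dialyzing. Verify a larger Z-average, low polydispersity, no free-gold peak and a red-shifted plasmon. Reserve the word "covalent" until you have tested thiol-free vesicles. DOTAP leaves a lasting positive charge that could affect your cells, so acidify, attach, dialyze and verify before feeding.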